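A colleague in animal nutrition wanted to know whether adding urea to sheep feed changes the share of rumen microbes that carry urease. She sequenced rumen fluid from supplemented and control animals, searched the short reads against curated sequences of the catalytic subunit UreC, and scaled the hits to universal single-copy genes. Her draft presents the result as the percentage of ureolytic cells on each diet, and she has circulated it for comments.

The draft measures reads resembling ureC, which may overestimate urease carriers. In other pathways, a well-curated catalytic marker can run about ten times above an obligate partner and even change in the opposite direction. Chance resemblance to other proteins is the suspected cause, though it is unproven, and only her own data can show whether urease is affected.

She should add ureA and ureB, first confirming that they accompany ureC in rumen genomes and noting fusions or extra copies. For every subunit, prevalence is (hits ÷ length ÷ mean copies per carrier) ÷ mean single-copy (hits ÷ length). Within an animal, the three should match, allowing for counting error and scatter among the single-copy genes.

Next she should list best-hit lineages by subunit and diet. A group plentiful for only one subunit is suspect, so she should check those reads against a general protein database and recalculate from shared lineages.

A diet effect stands only if all three genes show it. Should they still conflict, the paper should give each estimate and tentatively favor the lower, taxonomically sensible ones, acknowledging that sparse references can cause undercounting. Finally, "ureolytic" overstates what DNA shows, which is potential.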